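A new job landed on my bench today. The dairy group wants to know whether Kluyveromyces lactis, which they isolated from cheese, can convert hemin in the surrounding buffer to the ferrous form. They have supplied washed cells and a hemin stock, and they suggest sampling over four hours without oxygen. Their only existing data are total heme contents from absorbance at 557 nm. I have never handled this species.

The customary move is to put 40% pyridine reagent on the pellet, but that can generate ferrous heme during extraction, probably by releasing reductants from the cells. I could hand them a false positive.

I will instead give each pellet just 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH, then spin hard at once. Only the cleared liquid goes up to 20% pyridine: 500 µL of it gets 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. Everything stays anaerobic and free of ferricyanide. Baseline-corrected A557 in a sealed cuvette, divided by A557 after dithionite, gives the fraction reduced, and its slope over the four hours gives the activity.

Support for 10% is slim, and I cannot assume it suits this isolate. My first task is therefore to try 10%, 20% and 40%, keeping the lowest that reads steadily for 15 minutes and recovers enough heme after dithionite. Even then, I cannot exclude a quick burst of reduction during the wash.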